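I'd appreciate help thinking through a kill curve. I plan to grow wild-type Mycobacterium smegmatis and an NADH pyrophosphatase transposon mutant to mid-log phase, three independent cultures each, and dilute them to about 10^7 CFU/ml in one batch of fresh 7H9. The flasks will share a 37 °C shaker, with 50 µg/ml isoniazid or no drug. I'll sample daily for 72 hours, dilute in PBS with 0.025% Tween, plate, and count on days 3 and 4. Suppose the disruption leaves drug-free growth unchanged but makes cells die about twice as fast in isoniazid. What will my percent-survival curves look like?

Let's put time along the bottom and percent survival on a log axis, dividing each count by that flask's starting count. While killing is exponential, doubling the death rate doubles the downward slope, so the mutant's surviving fraction is roughly the square of the wild type's. For illustration, 10% wild-type survival pairs with 1% in the mutant, and 1% pairs with 0.01%.

Could separate flasks create that gap by themselves? They would need a consistent, strain-linked difference large enough to double the killing rate. We have matched growth phase, starting density, medium batch and shaker, with three independent cultures each and equal drug-free growth. The remaining flask differences should add scatter, but are very unlikely to produce a tenfold or hundredfold separation.

Should we extend our straight lines to 72 hours? Probably not, because isoniazid killing usually slows as tolerant cells come to dominate, and resistant cells can grow out. At a rough resistance frequency of one per million, we start with ten per millilitre. If they double every four to six hours, they reach only hundreds by 24 hours, but roughly 40,000 to a few million by 72 hours. That leaves our early comparison intact while potentially reshaping the tail. Plating late samples on isoniazid agar as well would identify this.

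So we expect both treated curves to start at 100% and fall, with the mutant initially about twice as steep and clearly below wild type at 24 hours, and probably at 48. Both should then flatten and may rebound, so the gap need not keep widening. The drug-free curves should overlap, climbing well above 100% before reaching a plateau. We should estimate the twofold rate difference from the early decline, ideally adding samples at 6 and 12 hours.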